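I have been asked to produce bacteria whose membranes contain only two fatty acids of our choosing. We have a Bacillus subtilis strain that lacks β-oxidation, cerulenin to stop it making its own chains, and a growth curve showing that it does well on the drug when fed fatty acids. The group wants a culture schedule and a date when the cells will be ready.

Most people would start with the dilution arithmetic. After n passages at dilution factor D, each regrown to the same density, the inherited fraction is D^(-n), so two 1:20 passages leave 0.25%. But that assumes synthesis stops immediately and completely. Clearance and adaptation can take five to eight passages, and healthy growth says nothing about which chains are present. That range rests on thin evidence from heavy-water minimal medium, so I will use it to book time and let measurements decide the harvest.

First I will titrate our cerulenin batch, starting near 50 µg/mL, to find a dose that prevents growth without fatty acids but allows it with them. I will prepare it fresh and add it just before each inoculation.

The cells need one high-melting and one low-melting chain, so I will give them palmitic and anteiso-pentadecanoic acids at 8 mg/L each, carried on 10 g/L fatty-acid-free serum albumin. If we use heavy water, I will adapt them to it in stages beforehand.

Each culture will reach an OD600 of 0.8–1.0 before I dilute it 1:20. Beside it I will run a flask with cerulenin and no fatty acids. Growth there means the block has failed, although a clear flask cannot exclude a trickle of synthesis.

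The step I cannot skip is GC/MS of fatty acid methyl esters at every passage. I will follow chains I never supplied, such as the iso-branched species and anteiso-17:0, and keep passaging until they are undetectable or below a tolerance we agree in advance. If they level off, I will recheck the inhibitor.

Finally, I will analyze the harvest itself, because cells set their own ratio of the two chains. I will tell the group to allow for eight passages, with the date to be confirmed by the chromatograms.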